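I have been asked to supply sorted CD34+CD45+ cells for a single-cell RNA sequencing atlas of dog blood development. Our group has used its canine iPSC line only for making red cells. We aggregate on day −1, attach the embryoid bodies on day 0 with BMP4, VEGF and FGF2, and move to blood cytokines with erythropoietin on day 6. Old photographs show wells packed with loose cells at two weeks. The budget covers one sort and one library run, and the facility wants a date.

The cells in those photographs are the end of a succession. CD34+ endothelial-like cells build up on days 3–5, and double-positive cells are most evident on days 6–7, as round cells start to detach. By day 9 they can be gone, while the loose cells go on multiplying and become mostly erythroid. If I booked for two weeks, or for the day 12 familiar from human work, I could have full wells and nothing to sequence.

I will therefore aim for day 7, counted from attachment, even though the cytokines will have been present for only a day.

1. I will first use our analyser to stain for CD34 and CD45 daily on days 5–9, testing floating and adherent cells separately. The expected timing comes from one protocol and apparently one line, so ours needs checking.
2. For each day and fraction, I will calculate yield as viable cells per well multiplied by the double-positive fraction. That sets the number of wells, with spares for sorting losses. Any shortfall means more wells, never a longer culture.
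3. I will stagger three platings to reach days 6, 7 and 8 on the booked date, shifting them if the pilot says so. Harvest should fall about a day after round cells first appear.
4. I will return floating cells to their wells at the day 6 medium change. At harvest I will pool them with the gently dissociated adherent layer, unless the pilot argues against it. Both are untested precautions.
5. I will sort live, single, double-positive cells. CD34 alone would admit endothelial-like cells, and CD45 alone would admit more differentiated blood cells.
6. I will plate some in methylcellulose and score after 14 days, expecting mainly small erythroid colonies with some macrophage and mixed ones.

The atlas label will be "primitive-like progenitors", because these markers do not establish definitive stem cell identity.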